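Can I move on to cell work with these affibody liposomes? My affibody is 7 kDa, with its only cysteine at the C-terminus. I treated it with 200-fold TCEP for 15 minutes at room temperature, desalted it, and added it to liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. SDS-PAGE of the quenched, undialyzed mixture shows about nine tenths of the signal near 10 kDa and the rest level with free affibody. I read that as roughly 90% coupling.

Yes, your reading is sound. Efficiency is conjugated / (conjugated + free), and you measured it at the right stage, before dialysis could remove the uncoupled protein. The size fits too. Subtracting the protein mass from the conjugate mass and dividing by the lipid mass gives (10 − 7) / 3, or one anchor.

Your recipe would deserve a second look with a cysteine-tagged nanobody. That much TCEP for that long can apparently open a nanobody's buried disulfide, and a surface crowded with maleimide can then catch up to three thiols per protein. The yield looks excellent even though the product carries extra lipids.

Your affibody, however, contains just one cysteine. It has no internal disulfide to open, so TCEP simply frees that residue from dimers or small thiol caps. You have no reason to shorten the reduction or lower the maleimide content.

Dialyze away the free protein and go ahead with the usual binding test on receptor-positive and receptor-negative cells, including competition with free affibody.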